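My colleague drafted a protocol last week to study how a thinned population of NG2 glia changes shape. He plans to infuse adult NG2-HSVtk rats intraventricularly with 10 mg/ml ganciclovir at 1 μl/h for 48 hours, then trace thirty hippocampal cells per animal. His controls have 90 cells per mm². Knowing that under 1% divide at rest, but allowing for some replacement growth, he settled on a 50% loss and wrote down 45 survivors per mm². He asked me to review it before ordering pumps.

He will probably have almost nothing to trace. His estimate splits the difference between slow resting turnover and vigorous replacement, but replacement under continuous ganciclovir has no reason to stop halfway. Cells that divide to fill a gap become susceptible, and their deaths call on further neighbors. That cycle appears to run through nearly the whole population in two days.

His regimen works out to 10 × 1 × 24 = 240 μg a day. He should predict about 90 × 0.15, or 14 cells per mm², after one day, and below 90 × 0.01, or less than one, at his chosen endpoint.

To keep half the cells, he should pilot lower doses and sample early, including within the first day. Dilution alone is not enough, since even a twentieth of his dose can leave almost none after a week.

That pilot matters all the more because depletion has not been consistent between laboratories. I would ask for NG2/Olig2 double-positive counts by hemisphere, plus neuronal and inflammatory markers, as secondary damage could itself alter the shapes he wants to measure.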